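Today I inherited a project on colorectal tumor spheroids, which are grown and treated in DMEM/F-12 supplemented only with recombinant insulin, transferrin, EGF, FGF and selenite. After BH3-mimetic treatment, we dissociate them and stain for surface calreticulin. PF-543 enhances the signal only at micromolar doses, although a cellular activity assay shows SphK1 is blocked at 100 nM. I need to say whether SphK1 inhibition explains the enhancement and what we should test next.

The main step is to compare the dose that enhances calreticulin with the doses that engage each isoform, and here I can do that directly. PF-543 engages SphK1 at low nanomolar concentrations and SphK2 at roughly 1.25–2.5 µM. Our response appears only in the micromolar range.

That reading would be unsafe in ordinary FBS. Serum supplies sphingosine-1-phosphate (S1P), the kinases' product, and may hide the consequences of blocking SphK1. Such cultures need testing in delipidated serum. These spheroids, however, are grown and treated in a defined medium with no source of S1P. There is no serum lipid to remove, so I will keep the medium and proceed normally.

1. I will check that the BH3-mimetic dose is submaximal, leaving room to see an increase.
2. I will repeat the PF-543 titration with and without stimulus for 20–24 hours. It will include vehicle, 100 nM, points across the SphK2 range, and 5 µM as a nonselective reference.
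3. I will dissociate all samples identically and gate on cells with intact membranes, so that intracellular calreticulin does not count as surface signal.
4. At each dose, I will divide the signal with stimulus plus inhibitor by the signal with stimulus alone. The inhibitor-only samples will show whether PF-543 acts by itself.
5. I will deplete SphK2 genetically and repeat the stimulus with and without 100 nM PF-543. This asks whether losing SphK2 is enough or both enzymes must be blocked. Micromolar ABC294640 is no substitute, since it also engages SphK1.

For now, I can report that SphK1 inhibition alone appears insufficient in these spheroids, because the enzyme is blocked at a dose that gives no enhancement. SphK2 involvement or an off-target action is the better explanation. If micromolar PF-543 still adds to the signal when both kinases are already out of action, I will pursue the off-target possibility.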